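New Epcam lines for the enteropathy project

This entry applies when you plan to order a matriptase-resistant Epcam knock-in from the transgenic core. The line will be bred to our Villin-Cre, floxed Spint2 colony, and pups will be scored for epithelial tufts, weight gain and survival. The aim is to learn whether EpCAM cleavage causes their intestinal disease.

1. Request R80Q or R80L. Do not order R80A/R81A, because homozygotes leak severely and die at two to three weeks, much like nulls, despite normal-looking protein levels and localization.
2. Blot mutant and wild type co-expressed with matriptase, to confirm resistance before using animals.
3. Compare the first homozygotes with wild-type littermates, Epcam knockouts and intestinal matriptase knockouts, since protein checks can miss a failed allele. Track survival, and assess gut histology and leakage at three weeks. The two knockouts must be distinguishable.
4. Arrange welfare monitoring, because single mutants still develop colonic damage and live two to three months.
5. Plan intestinal blots. Without HAI-2, the Spint2 product, up to roughly a fifth of the excess cleavage remains.
6. Include matriptase deletion in the rescue design. On the R80Q background it extends survival from about one week to three, whereas neither substitution alone prolongs it.
7. Review step 3 before pairing with the Spint2 colony, because a null-like allele would confound rescue. Cross only lines that are clearly milder than the Epcam knockout.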